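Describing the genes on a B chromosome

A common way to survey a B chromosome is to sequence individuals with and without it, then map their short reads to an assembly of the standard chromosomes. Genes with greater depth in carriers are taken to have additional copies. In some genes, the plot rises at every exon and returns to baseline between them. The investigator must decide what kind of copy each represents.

This profile cannot establish retrotransposition. The introns may be absent, or they may be present but so diverged that their short reads go unmapped.

Obtain long reads and align them twice. With a genomic aligner, look for carrier excess extending through variant-rich introns, which marks a complete duplicate. With a splice-aware aligner, examine candidate reads, clipped and unmapped ones included, for direct exon joins, which support a retrocopy. The second pass matters because ordinary alignment can discard intronless reads. Until structural evidence appears, describe the exons simply as amplified.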